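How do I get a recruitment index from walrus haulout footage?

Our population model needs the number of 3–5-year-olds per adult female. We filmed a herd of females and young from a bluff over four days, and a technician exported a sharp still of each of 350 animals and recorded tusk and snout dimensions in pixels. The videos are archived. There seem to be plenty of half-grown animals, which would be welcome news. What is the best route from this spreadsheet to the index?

Most people would convert the spreadsheet to ages and divide the counts. That will probably exaggerate recruitment. A tusk leaning toward or away from the lens looks short, and a lone still rarely reveals the lean. Every adult mistaken for a juvenile both raises your numerator and lowers your denominator.

Go back to the archive first.

1. Draw animals at random from the entire herd, since dependent young gather by the water, particularly after day one.

2. For each animal, search about 40 seconds before and after the selection frame, and measure where the tusk is closest to perpendicular to your line of sight. This is the step that protects your index, so do it even when the exported still looks excellent.

3. Divide tusk length by snout width for frontal views, or by snout depth for profiles. Female classes 2, 3, 4–5, 6–9, 10–15 and over 15 years start at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27 using width, or 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13 using depth. Identify calves and yearlings by body size.

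4. Where possible, place unmeasurable animals in 0–2, 3–5 or 6+ by eye. Discarding them disproportionately removes the youngest.

5. On a subsample, compare the original still with the best frame. Report the fraction reassigned and the mean signed class change for each starting class, with a bootstrap interval. Merge unstable classes.

6. Divide the revised 3–5 count by the revised count of females aged 6+.

Broad classes are fairly stable overall, but your index depends on their weak spot: perhaps a third of apparent 3–5-year-olds could be adults. That figure has thin support and no validation against known ages, so use step 5 to check your own footage and do not apply it as a correction. Natural overlap between 4–5 and 6–9 will also remain.

If the archive proves unusable, label the index as probably too high. Those half-grown animals would not establish strong recruitment.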